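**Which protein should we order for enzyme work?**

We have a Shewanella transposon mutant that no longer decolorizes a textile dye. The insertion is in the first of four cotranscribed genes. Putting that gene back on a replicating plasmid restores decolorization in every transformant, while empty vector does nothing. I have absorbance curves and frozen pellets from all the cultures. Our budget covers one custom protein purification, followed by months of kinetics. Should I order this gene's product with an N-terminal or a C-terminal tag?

**Best answer**

Hold the order until you know that this is the protein you need. The transposon may have silenced the other three genes, and your plasmid could have switched them back on. Even a replicating plasmid can cross over with the matching chromosomal sequence, placing its promoter ahead of those genes or removing the transposon. Empty vector lacks that sequence, and the effect can appear in every transformant. Evidence for this mechanism is indirect and its frequency is unknown, so test your pellets.

Run RT-qPCR for the three downstream genes in wild type, mutant, vector control and rescued clones. On DNA from the rescued clones, test for repair with chromosomal primers outside the cloned region, and for integration with one vector primer and one chromosomal primer.

If decolorization returned while those genes stayed silent, your gene suffices for rescue and is a sensible purchase. If their transcripts returned, all four remain candidates. In that case, make an unmarked in-frame deletion, complement it from a distant site with minimal shared sequence, and recheck expression before choosing a protein.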